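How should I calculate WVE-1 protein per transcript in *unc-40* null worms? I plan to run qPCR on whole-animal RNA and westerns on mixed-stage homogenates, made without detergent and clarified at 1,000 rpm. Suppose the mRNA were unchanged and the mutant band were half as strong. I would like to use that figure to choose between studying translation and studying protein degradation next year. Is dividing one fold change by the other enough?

Fix the numerator before choosing either project. Your RNA represents whole animals, but your protein represents only what stays up during clarification. In this mutant, that spin can remove most of the WVE-1, while wild type loses a much smaller share. This alone can produce the halved band you describe. Without clearing, *unc-40* adults have slightly more WVE-1 than wild type, so you could spend a year explaining a loss that never occurred.

Split each harvest between RNA and protein. Reserve some homogenate unspun, centrifuge the rest, and make the pellet up to the same volume as its supernatant. Boil everything in SDS sample buffer and run equal volumes, probing for WVE-1 and a soluble control. Check that the two fractions sum to the unspun sample. Then divide the mutant-to-wild-type ratio from the unspun lanes by the mRNA ratio.

If protein per transcript is still low, go on to test synthesis and turnover. If the deficit disappears and the missing signal is in the pellet, shelve both projects and ask why the protein sediments differently.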